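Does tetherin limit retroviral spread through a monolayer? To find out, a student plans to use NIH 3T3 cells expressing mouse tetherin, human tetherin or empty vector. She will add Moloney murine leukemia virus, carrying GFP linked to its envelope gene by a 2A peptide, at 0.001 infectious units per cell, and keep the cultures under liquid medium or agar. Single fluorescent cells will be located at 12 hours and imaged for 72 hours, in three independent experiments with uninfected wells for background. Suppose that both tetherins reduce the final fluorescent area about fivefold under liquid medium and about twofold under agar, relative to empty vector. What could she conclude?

Tetherin holds newly budded virions on the surface of the producing cell. At 0.001 infectious units per cell, almost every focus begins with one infected cell, and GFP made alongside the envelope protein marks the infection as it spreads. Liquid medium lets released particles travel, whereas agar largely confines transmission to nearby cells.

Could the smaller areas just mean that fewer cells were infected at the start? That would require a difference in initial infection to go unnoticed, but she locates the founding cells at 12 hours and follows their expansion. Tetherin also acts at release, after that first infection, and an equal loss of founders would not explain the different reductions under liquid and agar.

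The larger effect in liquid fits tetherin's mechanism, since distant infection depends on release, while retained particles may still reach a touching neighbour. Provided the pattern holds across her three experiments, she can conclude that both mouse and human tetherin limit Moloney virus spread through these monolayers, by about fivefold when virus can disperse freely and about twofold when spread is local.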